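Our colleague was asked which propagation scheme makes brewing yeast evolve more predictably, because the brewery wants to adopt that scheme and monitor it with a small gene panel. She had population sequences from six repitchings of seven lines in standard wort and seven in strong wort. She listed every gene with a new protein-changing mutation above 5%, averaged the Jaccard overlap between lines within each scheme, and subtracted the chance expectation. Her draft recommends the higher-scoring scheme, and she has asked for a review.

The recommendation should wait, because these lists mix lasting changes with mutations observed at a single repitching. Such transients, when private to a line, add to the union of two lists and nothing to their intersection. The losing scheme may simply have more of them. Neither safeguard addresses this: a variant can pass 5% once, and subtracting a tiny chance expectation leaves the dilution in place.

Return to the individual mutations, retain those found at two or more repitchings of the same line, and only then rebuild the gene lists. Recalculate shared genes divided by total distinct genes for each pair. Present the gap between schemes before and after filtering, testing each by permuting line labels. Tabulate the discarded genes by scheme, coverage and sequencing run, and try reinstating high-frequency newcomers from the final repitching.

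Should the gap largely close, with the losing scheme shedding more genes, transients probably produced the ranking. Should it hold, they are not the whole explanation. Choose the scheme and the panel from the persistent lists, since the brewery needs to monitor changes that last.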